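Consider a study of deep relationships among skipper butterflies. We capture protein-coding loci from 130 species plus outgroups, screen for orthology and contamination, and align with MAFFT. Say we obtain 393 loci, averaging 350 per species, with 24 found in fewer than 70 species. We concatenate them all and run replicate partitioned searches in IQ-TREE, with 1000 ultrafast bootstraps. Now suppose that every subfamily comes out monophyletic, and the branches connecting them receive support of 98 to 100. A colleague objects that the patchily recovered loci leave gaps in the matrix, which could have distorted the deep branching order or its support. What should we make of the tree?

It helps to start with how much is actually missing. An average of 350 out of 393 loci means that the matrix is about 89 percent occupied at the locus level. The 24 patchy loci make up only 6 percent of the total, leaving 369 that were each recovered from at least 70 species.

Your colleague's mechanism is real. IQ-TREE treats missing sequence as unknown, so shared gaps do not themselves group species, but poor overlap can leave branches unconstrained or magnify model errors, especially when whole clades lack the same loci. For that to reorder your subfamilies, the deep branches would have to depend on a few loci spanning the relevant lineages. Here, two typical species share roughly 310 loci, and each deep branch should be informed by hundreds. The patchy loci would need to carry extraordinarily strong, consistently misleading signal to outweigh the rest, which is unlikely after screening for orthology and contamination. Their gaps are more likely to cost a little precision than to manufacture support.

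A separate limit is that concatenation can give high bootstrap values on very short branches even when gene trees disagree through incomplete lineage sorting. That would matter if some subfamilies split in rapid succession, but nothing you describe demonstrates such conflict, and it would be unrelated to the gaps. Concordance factors or a coalescent analysis would characterise any especially short branch.

I would accept the tree as a well-supported estimate of deep skipper relationships, with monophyletic subfamilies and a backbone above the usual ultrafast bootstrap threshold of 95. Keep all 393 loci and report the occupancy. Rerunning without the 24 is an inexpensive way to answer your colleague, and I would expect the same branching order with nearly the same support.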